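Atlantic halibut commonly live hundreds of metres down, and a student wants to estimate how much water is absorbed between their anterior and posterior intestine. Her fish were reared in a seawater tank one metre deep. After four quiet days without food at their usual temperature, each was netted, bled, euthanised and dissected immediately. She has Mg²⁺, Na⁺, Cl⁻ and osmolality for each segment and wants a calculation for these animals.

Immediate dissection can mislead when fish are dragged up from depth, because seawater probably enters the anterior gut, adding NaCl and diluting Mg²⁺. Such fish need to recover at habitat temperature. These halibut came from a metre of water and underwent no such ascent, so their samples can be used directly.

Let Qa and Qp be the fluid flows through the anterior and posterior segments, and let Ma and Mp be the corresponding Mg²⁺ concentrations. Magnesium is poorly absorbed, so at steady state approximately as much leaves as enters:

Qa × Ma = Qp × Mp.

The fraction of water remaining is Qp/Qa = Ma/Mp. The fraction absorbed between the two sites is therefore

A = 1 − Ma/Mp.

Calculate A for each fish, then report the mean and its confidence interval. Any magnesium lost through uptake or precipitation makes this an underestimate, and water absorbed before the anterior site is not counted. Within those ordinary limits, the student can read a rise in Mg²⁺ along the intestine as water absorption.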